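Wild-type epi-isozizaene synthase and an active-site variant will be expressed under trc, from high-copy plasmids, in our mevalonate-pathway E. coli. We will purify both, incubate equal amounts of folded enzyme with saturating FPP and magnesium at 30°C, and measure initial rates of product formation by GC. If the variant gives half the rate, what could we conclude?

I paused over the use of product output to judge the last enzyme of a pathway. In cells, that output also reflects how much enzyme is made, and whether leftover substrate suppresses its own supply. A trc-driven synthase can be scarce enough to restrict titre, probably with FPP feedback on mevalonate kinase adding to the loss.

Those effects require expression to set the enzyme level and a pathway to provide the substrate. Neither applies in these tubes, where both are added by pipette and no kinase is present.

A reproducibly halved rate would mean that the variant turns out product half as fast under these conditions. Keep the trc vectors and run the assay as proposed.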